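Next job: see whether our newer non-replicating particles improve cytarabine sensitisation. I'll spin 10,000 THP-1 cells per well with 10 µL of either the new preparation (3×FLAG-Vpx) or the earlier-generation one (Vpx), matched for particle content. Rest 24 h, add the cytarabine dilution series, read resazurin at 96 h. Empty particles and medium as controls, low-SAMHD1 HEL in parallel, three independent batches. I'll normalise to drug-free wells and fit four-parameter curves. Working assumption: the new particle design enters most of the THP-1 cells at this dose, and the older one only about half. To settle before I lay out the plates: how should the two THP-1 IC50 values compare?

The new preparation should give the lower THP-1 IC50. Vpx triggers degradation of SAMHD1, which otherwise hydrolyses cytarabine's active triphosphate, so reaching most cells shifts nearly the whole population to lower doses. The older particles leave about half the cells unsensitised, giving a curve between the new particles and the controls. That curve may be shallow or two-stepped, so the IC50 ratio needn't be twofold.

Could the 3×FLAG tag weaken Vpx enough to reverse the order? It would have to leave SAMHD1 largely intact in many of the cells entered. The tag is only about 3 kDa, Vpx generally tolerates small epitope tags, and each molecule can direct repeated rounds of degradation during the 24 h rest. A modest loss of packaging or activity is therefore unlikely to cancel the delivery advantage.

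Empty particles should resemble medium, and HEL should barely shift. I'll run the dilutions from low nanomolar to tens of micromolar to cover both sensitised and unsensitised cells.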